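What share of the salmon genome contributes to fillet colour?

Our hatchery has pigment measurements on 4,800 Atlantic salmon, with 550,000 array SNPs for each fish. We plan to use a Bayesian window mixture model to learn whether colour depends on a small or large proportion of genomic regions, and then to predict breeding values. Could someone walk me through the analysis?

Best answer: Learn the proportion, P, from a sparser panel, and treat it as known when you fit the whole array. You have over a hundred SNPs per fish. At that ratio a common-variance model can declare almost every window active, most likely because each has enough markers to mimic noise. Agreement among chains will not protect you. Window-specific variances are no cure: shrinking a window's variance does the same job as dropping it, so P barely leaves its starting point.

1. Cut the genome into W windows of about 1 Mb and select around 50,000 SNPs at even intervals. The causal loci stay in the same windows.
2. Let each SNP in an active window enter with probability min(1, k/m), where m is the window's marker count and k = 10.
3. Use one variance for all SNP effects, with prior mean Va/(H × P₀ × W × k). Here Va is additive genetic variance, H is average heterozygosity and P₀ is the chain's initial P.
4. Launch chains at 0.04 and 0.4. In every iteration, count the active windows, w, and sample P from Beta(1 + w, 1 + W − w).
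5. Be suspicious if P nears one or depends on its start. Even this panel can inflate it when records are few. Simulate traits with known P on your salmon genotypes, and if recovery fails, thin further or present several assumed values.
6. Fix P at the pilot's posterior mean and fit all 550,000 SNPs in the same windows, with k = 2 and the variance prior recalculated. You may now use window-specific variances.
7. Refit at the pilot's lower and upper credible limits. If you use narrower windows, adjust P so that P × W stays roughly unchanged.

This rests on limited simulations of each stage separately, and recovery is untested for real traits, rare variants and major genes. Errors in P should affect your architectural conclusions more than your breeding values.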